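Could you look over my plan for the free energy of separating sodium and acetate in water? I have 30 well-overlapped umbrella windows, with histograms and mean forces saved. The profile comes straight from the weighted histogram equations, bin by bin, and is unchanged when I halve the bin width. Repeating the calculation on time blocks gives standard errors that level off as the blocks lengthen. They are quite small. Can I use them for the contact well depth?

Adding fitted noise terms in haste would misstate your sampling uncertainty. Those terms are needed when a Gaussian process learns its kernel, because mismatch with the kernel can otherwise drive the length scale toward zero. Your profile comes directly from weighted histograms, so it has neither a kernel nor a length scale.

Go ahead with your blocks. Choose a block length on the plateau, and calculate the well depth against the same reference distance in each of the n blocks. Report the full-data depth with their standard deviation divided by √n, labeled as sampling error.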